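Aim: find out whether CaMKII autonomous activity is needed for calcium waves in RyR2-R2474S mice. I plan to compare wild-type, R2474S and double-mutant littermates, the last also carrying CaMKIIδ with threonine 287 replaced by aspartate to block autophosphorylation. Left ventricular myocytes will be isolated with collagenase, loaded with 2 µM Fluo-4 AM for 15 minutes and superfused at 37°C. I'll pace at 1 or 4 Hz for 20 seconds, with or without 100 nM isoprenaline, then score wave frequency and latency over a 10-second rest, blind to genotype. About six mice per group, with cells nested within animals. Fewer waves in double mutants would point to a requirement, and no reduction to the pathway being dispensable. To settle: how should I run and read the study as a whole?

I first need to check what the substitution does. Replacing threonine 287 with aspartate does prevent phosphorylation at that position, but its negative charge mimics the phosphate. T287D is the standard constitutively autonomous form of CaMKIIδ, so these mice would have more of the activity that the experiment is meant to remove. The substitution that blocks this route is alanine, T287A.

That is large enough to overturn the reading. Autonomous kinase should increase RyR2 phosphorylation at serine 2814 and promote store loading through phospholamban, both favouring waves in an already sensitised channel. I would expect equal or more frequent waves with shorter latency, especially at 1 Hz without isoprenaline, where there is room for an increase. Calling that dispensability would be wrong. Even fewer waves could reflect store depletion or remodelling from chronic activation.

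I also wonder about oxidation of methionines 281 and 282, which gives autonomy independently of threonine 287. Valine substitutions could test that route, and might have effects of their own, but these mice carry none, so that concern does not apply. The intact oxidation route simply limits what a negative T287A result would mean.

I would confirm the allele and rebuild the comparison with wild-type, R2474S and R2474S mice homozygous for T287A, ideally adding T287A alone. The pacing, dye loading and nested analysis can stay. I would add caffeine measurements of store content and an acute inhibitor arm using cell-permeant AIP. Provided R2474S cells show excess waves, fewer and later waves with T287A at comparable store content would support a contribution from autophosphorylation, and a return to wild-type levels would support a requirement. No reduction would suggest that autophosphorylation is dispensable under these conditions, while leaving other routes to autonomy open. The T287D animals can serve only as a gain-of-function comparison.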